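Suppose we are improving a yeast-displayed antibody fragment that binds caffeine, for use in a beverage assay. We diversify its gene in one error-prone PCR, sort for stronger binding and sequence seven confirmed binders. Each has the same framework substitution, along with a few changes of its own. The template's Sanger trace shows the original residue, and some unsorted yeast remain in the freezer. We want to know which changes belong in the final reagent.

Follow a gene from the template tube to the sorter. It is first amplified, then cloned, and only then selected. The first two stages can let a few molecules found much of the library. If those founders carry an early copying error or a minor template variant, their offspring inherit it while picking up different new errors. A clean trace cannot exclude this, since Sanger reads may miss variants below about 15–20%.

Now let f be the fraction carrying the substitution just before sorting. If it is neutral, k winners all carry it with probability f^k. With seven winners and f = 0.95, that is about 70%. Our observation could therefore be entirely ordinary, and everything depends on f, which the template cannot supply.

It follows that we must sample the unsorted yeast. We plate them on medium that selects only for the plasmid and sequence about four random colonies. We list every change in both sets, merging identical winners. Anything found in both is probably background, and a silent change that consistently accompanies the substitution suggests shared descent.

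How far can four colonies take us? Each misses a variant with probability 1 − f, so n colonies find it with probability 1 − (1 − f)^n. Four will reveal a variant in half the library 94% of the time, but one in a fifth only 59% of the time. A claim of enrichment needs more clones or deep sequencing. With no unsorted sample, we would suspect background and call the effect unknown, whatever related antibodies carry there. This argument shows that a takeover is possible, but not how common it is.

Setting background aside leaves the other mutations, of which neighboring or chemically similar substitutions are the best leads. Because frequency does not measure function, we finally build each lead, and the framework substitution, separately in a verified, clonally purified parent. We compare binding with that parent in fresh yeast, and add the framework change to any lead that fails alone.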